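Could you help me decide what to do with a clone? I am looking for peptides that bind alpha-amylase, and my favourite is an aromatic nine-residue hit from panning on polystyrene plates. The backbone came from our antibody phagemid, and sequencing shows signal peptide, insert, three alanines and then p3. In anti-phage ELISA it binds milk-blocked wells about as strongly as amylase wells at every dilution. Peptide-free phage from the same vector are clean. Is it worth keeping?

Most people would first swap the blocker and test for plastic binding, and that is the right move here.

A hydrophobic peptide can look falsely nonspecific when it is joined to p3 through an antibody vector's long stretch of tags and spacers. Clean empty phage cannot exclude that, and the response is to retest on a minimal spacer. Your sequencing, however, shows only three alanines before p3. There is no long linker to remove, so proceed with ordinary troubleshooting.

1. Prepare fresh candidate and peptide-free phage, and adjust them to the same virion concentration.
2. Set up wells blocked with milk, BSA or a protein-free blocker, each with and without amylase. Add bare polystyrene wells and wells that will receive no phage.
3. Run replicate dilution series of both preparations, with 0.05% Tween 20 in the diluent and washes. Keep development times equal and compare readings below saturation.
4. Read the pattern against the peptide-free control. Background confined to milk suggests binding to a milk component. Signal on bare plastic and across blockers suggests polystyrene binding or general stickiness, both familiar in aromatic peptides selected on plates.
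5. Keep the clone only if amylase wells reproducibly exceed their matching blanks under another blocker. In that case, check that soluble amylase competes, then confirm selectivity using synthetic peptide on your intended support.
6. If no preference appears, drop it and screen other clones. Should you pan again, first deplete the pool on blocked wells without target, and alternate blockers. Presenting amylase on beads of a different material will also disfavour plastic binders.

For now, your plate gives no evidence of selective amylase recognition. Treat this clone as a probable milk or plastic binder, and spend one experiment finding out which.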